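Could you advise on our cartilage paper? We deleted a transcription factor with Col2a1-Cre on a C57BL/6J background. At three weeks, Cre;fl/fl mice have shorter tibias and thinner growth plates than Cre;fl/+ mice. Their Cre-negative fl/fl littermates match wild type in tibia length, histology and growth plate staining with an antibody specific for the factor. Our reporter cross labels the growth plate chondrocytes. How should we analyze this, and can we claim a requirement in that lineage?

Your Cre-negative homozygotes have normal protein and anatomy in the relevant tissue, at the same age and on the same background. Comparing Cre;fl/fl with Cre;fl/+ misleads when the loxP insertions themselves disable the gene throughout the body, and those littermates show that this does not explain your short bones.

Go ahead with the usual comparison. Treat each mouse as one replicate, account for sex and litter, and report the differences with confidence intervals. You can conclude that normal tibial growth requires the gene in the Col2a1-Cre lineage, as your reporter defines it.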